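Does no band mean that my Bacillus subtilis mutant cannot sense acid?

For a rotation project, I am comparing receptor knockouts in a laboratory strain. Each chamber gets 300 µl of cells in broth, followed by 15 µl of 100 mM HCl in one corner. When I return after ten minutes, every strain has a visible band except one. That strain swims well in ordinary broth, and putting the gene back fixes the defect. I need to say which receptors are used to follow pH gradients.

Not necessarily. You may have lowered the pH everywhere, and a knockout that cannot band in acidified broth can still be fully capable of fleeing acid. Genetic rescue, salt blanks and extra buffer all miss this distinction.

Leave the broth's pH undisturbed by supplying only about 0.4 picoliters per minute of 25–100 mM HCl through a microinjection needle. Take video across insertion and see whether swimmers leave the tip within roughly ten seconds, comparing wild-type and motile nonchemotactic controls. Test double and higher knockouts too, as escape may vanish only when redundant receptors are both gone.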